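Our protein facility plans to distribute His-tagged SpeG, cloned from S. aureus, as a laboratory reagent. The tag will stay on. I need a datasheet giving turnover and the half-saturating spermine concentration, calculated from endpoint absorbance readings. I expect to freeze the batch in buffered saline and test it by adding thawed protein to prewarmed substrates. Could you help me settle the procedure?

Set aside two test portions before freezing the batch. For the tag-cleaved enzyme, polyamine pre-incubation combined with detergent, a lower temperature, far less protein and more acetyl-CoA improves apparent efficiency over a thousandfold and removes the sigmoidal spermine response. Your intended test could therefore undersell the reagent. The effect is not established with a tag attached, and the important change is unidentified, so check your own construct.

Put both portions at 100 µg/mL in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, without reductant or albumin. Give one 4 mM spermine and store both at −80 °C. Assay each at about 1 nM monomer over matching spermine concentrations up to 1.5 mM, including carryover. Initiate with acetyl-CoA at 1 mM final and stop after five minutes at 22 °C. Confirm that product grows linearly with time, then compare Hill and Michaelis–Menten fits.

Keep pre-incubation in your procedure if the treated portion performs better. In either case, list the tag, storage, assay conditions and addition order on the datasheet.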